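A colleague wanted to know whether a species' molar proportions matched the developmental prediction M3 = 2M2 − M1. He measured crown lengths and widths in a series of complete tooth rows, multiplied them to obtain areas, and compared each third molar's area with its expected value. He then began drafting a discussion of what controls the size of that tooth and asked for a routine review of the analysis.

The calculation supports a statement about area only. A third molar that is narrow for its length can be below prediction in area and above it in length, so the same specimens might have prompted the opposite discussion. Area is the inhibitory cascade's original variable, but length may be less genetically tied to body size. Neither has been shown to be superior.

Before writing further, he should repeat every analysis with lengths, keeping exactly the same individuals. Under each measure, he should compute individual deviations as (M3 − 2M2 + M1)/M1 and bootstrap a 95% interval for the mean. Positive deviations mean that the tooth exceeds expectation.

The manuscript should present these results side by side. An unqualified claim of enlargement or reduction requires both intervals to sit on the same side of zero. Failing that, he should name the measure in each claim and examine relative widths for shape differences before invoking development. How often the measures conflict across species is unknown, but he already has the data to check his own.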